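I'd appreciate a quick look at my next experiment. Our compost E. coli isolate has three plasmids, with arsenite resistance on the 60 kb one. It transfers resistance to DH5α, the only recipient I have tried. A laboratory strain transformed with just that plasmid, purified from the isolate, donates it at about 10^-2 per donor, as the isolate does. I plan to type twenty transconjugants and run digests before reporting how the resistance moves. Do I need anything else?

Your plan is sufficient. Several recipients become worthwhile when transfer is around 10^-7 or lower, because selection may then recover rare rearrangements that differ between hosts. Evidence for that is mixed, so with such a donor you would check by comparing recipients directly.

Your native plasmid transfers efficiently by itself, which leaves no rare step to explain. Stay with DH5α, type the twenty colonies for the gene and all three replicons, and compare digests with the donor's plasmid. If they match, report ordinary self-transfer.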